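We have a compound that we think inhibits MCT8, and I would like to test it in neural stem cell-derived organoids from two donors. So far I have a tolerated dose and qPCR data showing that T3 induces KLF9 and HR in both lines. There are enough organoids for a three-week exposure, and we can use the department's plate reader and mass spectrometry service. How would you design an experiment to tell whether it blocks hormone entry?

Base your decision on how much T3 disappears from the medium. It seems natural to demand lower KLF9 and HR, but weeks of T3 with the MCT8 inhibitor silychristin can lift both above T3 alone. Deiodinase inhibition does the same, so expression could lead you to reject a working compound and cannot identify its target.

1. For each donor, prepare vehicle, 20 nM T3 alone, and T3 with each of your compound, 100 µM silychristin and 30 µM iopanoic acid. Incubate T3 medium without organoids alongside them.

2. Give inhibitors 24 hours before T3, then continue both for two to three weeks. Keep six to ten organoids in 4 mL.

3. Collect medium at one fixed interval, 48–72 hours after the last complete change. Request T3, 3,3′-T2 and 3′-T1 by LC-MS/MS.

4. Calculate depletion = 1 − (T3 with organoids / T3 without organoids). Expect T3-only cultures to remove roughly four fifths, and the reference inhibitors to cut that by about half or somewhat more.

5. Set cutoffs from pilot batches of each line, and accept only runs where silychristin clearly reduces depletion. Check size and apoptosis, because losing tissue also leaves more T3 behind.

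6. Calculate T2 / (T2 + T1), since the intermediate T2 can mislead alone. Reduced depletion with a share matching T3 alone favours transport inhibition. A share approaching one favours deiodinase inhibition.

7. Compare summed metabolites with T3 lost, in molar units. After short exposures, a quarter to a half may be unaccounted for.

8. Use qPCR as support, expecting increases with both references. Count SOX2-positive nuclei too. Inhibitors should soften the T3-driven fall in their fraction, which bulk SOX2 RNA can miss.

This approach rests on one laboratory's work with high doses and one compound per mechanism, so off-target effects remain possible. Recheck the directions before moving to lower doses, T4, genetic MCT8 loss or barrier models.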